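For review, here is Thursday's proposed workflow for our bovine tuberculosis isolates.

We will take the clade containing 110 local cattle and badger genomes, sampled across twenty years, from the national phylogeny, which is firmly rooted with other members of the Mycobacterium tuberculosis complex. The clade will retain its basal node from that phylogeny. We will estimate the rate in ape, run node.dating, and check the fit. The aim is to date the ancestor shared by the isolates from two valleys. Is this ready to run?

Yes, this workflow is sound. The thing to look for in a node.dating analysis is where its root comes from. It is often preceded by rtt, which chooses one by regressing root-to-tip distance on sampling date. That combination, like TreeTime searching for its own root, fails diagnostics roughly 20-40% of the time on simulated strict-clock, constant-size trees because the root gets misplaced. For a tree with an unknown root, I would ask for BactDating, treedater or LSD.

Your clade inherits its root from a larger, securely rooted phylogeny, and no step chooses it again. With the correct root, node.dating passes about as often as the other tools in those simulated conditions, even when the rate is estimated from the data. There is no need to change packages or impose a published rate.

For the fit check, include both posterior predictive and residual tests, and take the residuals from pseudo-posterior trees, since the single best estimate can be falsely rejected. Keep the inherited root and run the workflow as written.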